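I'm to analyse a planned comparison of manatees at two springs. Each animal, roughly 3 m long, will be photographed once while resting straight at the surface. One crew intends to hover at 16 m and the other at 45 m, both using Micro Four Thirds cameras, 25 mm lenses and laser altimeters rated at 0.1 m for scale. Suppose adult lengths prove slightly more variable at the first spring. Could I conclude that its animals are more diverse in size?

The two groups will be scaled from different distances. The same absolute slip in ranging is a larger share of a shorter range, so identical instruments needn't be equally precise. And an observed variance always includes the variance of the measurement.

I'd have guessed that the closer crew would get cleaner numbers. But for stationary dolphins, this equipment gives lengths two to three times more precise from 40–50 m than from 16 m, with similar mean accuracy. The probable cause is an effective height error of 0.3–0.4 m, well beyond the rating. If that carries over, height alone adds a standard deviation of about 7 cm at the first spring and 2 cm at the second. I could mistake that extra scatter for biology, and agreement between the means wouldn't warn me. So a slight excess wouldn't support the conclusion.

For manatees this is only a suspicion, and I need it checked. I'll ask both crews to photograph a 3 m floating target in separate hovers at 16, 30 and 45 m, with calibrated lenses, tilt correction and smoothed height logs. If height error dominates, the lowest hovers should scatter most. In that case both crews should survey at about 45 m, provided that snout and tail edge stay visible. I'll also request repeat hovers over some animals, so that I can subtract each crew's measurement variance before comparing the springs.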